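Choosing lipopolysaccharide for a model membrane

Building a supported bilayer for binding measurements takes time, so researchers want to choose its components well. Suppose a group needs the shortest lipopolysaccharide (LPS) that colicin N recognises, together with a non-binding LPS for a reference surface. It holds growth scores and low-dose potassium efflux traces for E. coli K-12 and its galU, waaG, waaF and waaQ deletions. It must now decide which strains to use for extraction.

Most people would draw each mutant's predicted LPS and pick the shortest one from a responding strain. That points to galU and wrongly suggests that glucose is unnecessary. GalU supplies UDP-glucose, and its deletion can leak, so the extract may mix truncated molecules with functional receptor.

Instead, first classify the genes. Infer the required core length from the backbone transferases, waaF and waaG, and consider the supplier galU and the branch modifier waaQ separately.

Next, zero each trace at addition, subtract untreated drift, and divide corrected initial slopes by the parent's over at least three independent runs. Expect waaF and waaG to stay flat while galU approaches wild type. Growth scores can make waaG and galU look alike, and can hide waaQ's reduced response.

Choose a binding material that retains at least the first glucose, and use waaF LPS for the reference. Residual receptor in galU is plausible but needs measuring, so examine the extracts. Finally, validate both surfaces in the binding assay itself, since a control established in one readout may fail in another.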